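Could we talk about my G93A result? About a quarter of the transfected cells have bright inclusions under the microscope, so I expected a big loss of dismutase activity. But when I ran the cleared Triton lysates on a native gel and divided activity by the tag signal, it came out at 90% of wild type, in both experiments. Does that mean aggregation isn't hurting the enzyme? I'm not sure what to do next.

Not necessarily. Your clearing spin probably removed the inclusions, so you measured the G93A that stayed soluble. The 90% is believable, since properly metallated G93A is known to retain roughly wild-type activity. Dividing by tag signal also hides any loss of soluble protein, and inclusions in a quarter of the cells may hold only a small share of the total.

I'd next measure how much goes into the pellet:

1. Lyse wild type and G93A as before, saving some whole lysate, then spin at about 16,000 g for 15 minutes.
2. Wash the pellet once, then sonicate and heat it in 2% SDS with reducing agent, matching the original volume.
3. Blot equal proportions of total, supernatant and pellet for the tag. Keep the stacking gel on, because aggregates can lodge there.
4. Report soluble activity per soluble tag and per total tag, across three transfections.

A large pellet fraction with reduced activity per total tag would mean that aggregation is costing you soluble, working enzyme. A small one would suggest little overall effect, although inclusions can dissolve during lysis, so check under the microscope that they survive Triton.

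Whether the aggregates themselves are active is a separate question. They won't enter a native gel, so try a solution assay on washed, undenatured pellet against an empty-vector pellet.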